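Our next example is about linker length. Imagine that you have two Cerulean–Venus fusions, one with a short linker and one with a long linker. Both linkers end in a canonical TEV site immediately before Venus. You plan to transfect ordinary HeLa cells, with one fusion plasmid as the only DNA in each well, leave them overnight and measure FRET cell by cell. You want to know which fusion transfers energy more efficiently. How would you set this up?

Some of you will have paused at that TEV site, so let us recall when it causes trouble. If you co-express TEV protease in human cells and count on it to separate this pair, the site is only partly cut overnight. Putting methionine just after the cut nearly abolishes cleavage. For that job, you keep the glycine and put FLAG directly after it, which gives nearly complete cutting.

Now look at what goes into our wells. Each receives the fusion plasmid alone, and HeLa cells make no TEV protease. We are measuring intact molecules, and the site is simply a stretch of linker. Whether a protease would have difficulty reaching it or recognizing it has no bearing on our question. We can use the usual method.

First, seed the cells and transfect separate wells with equal amounts of the short and long fusions. Prepare the normal calibration samples as well, including Cerulean alone, Venus alone and your microscope's FRET standards.

Second, incubate overnight at 37°C in 5% CO2. Replate the cells on collagen-coated glass and give them two hours to attach.

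Third, take three images of each field. You need donor excitation with donor emission, acceptor excitation with acceptor emission, and donor excitation with acceptor emission. Keep the settings the same across samples.

Fourth, subtract background. Use the single-color cells to remove donor bleed-through and direct acceptor excitation from that third image. What remains is sensitized emission, which I will call Fc.

Fifth, calculate each cell's efficiency as E = Fc / (Fc + G × D). Here D is the donor signal, and G is the calibration factor relating sensitized emission to lost donor emission.

Finally, compare the mean efficiencies across independent transfections. Use both plasmids exactly as they are, and report the fusion with the higher mean as the one that transfers energy more efficiently.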